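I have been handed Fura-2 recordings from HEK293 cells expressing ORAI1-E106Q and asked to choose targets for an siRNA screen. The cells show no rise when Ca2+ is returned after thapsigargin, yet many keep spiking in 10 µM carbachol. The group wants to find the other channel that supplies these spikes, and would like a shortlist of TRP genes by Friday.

An add-back trace can be flat while Ca2+ still enters below Fura-2's detection limit. That trickle may refill stores enough to sustain spiking, so the "other channel" could be incompletely blocked ORAI. E106Q can leave HEK293 cells oscillating even though it largely stops HSG salivary cells. The trickle is inferred rather than measured, so I need to test it before ordering anything.

What matters most is a zero-entry reference in the carbachol assay itself. I will record control, E106Q and ORAI1/2/3 triple-knockout cells side by side for 15 minutes in 2 mM Ca2+, at a dose that makes most controls oscillate. I will score oscillating, plateau and nonresponding fractions per coverslip, plus frequency among oscillators. Then I will give spiking mutant cells 5 µM Gd3+.

If the knockouts stop after a few spikes and Gd3+ brings the mutants down to that level, residual ORAI entry is the likely supply, and I will advise against the screen. If spiking survives in the zero-entry conditions, looking for another mechanism becomes reasonable.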